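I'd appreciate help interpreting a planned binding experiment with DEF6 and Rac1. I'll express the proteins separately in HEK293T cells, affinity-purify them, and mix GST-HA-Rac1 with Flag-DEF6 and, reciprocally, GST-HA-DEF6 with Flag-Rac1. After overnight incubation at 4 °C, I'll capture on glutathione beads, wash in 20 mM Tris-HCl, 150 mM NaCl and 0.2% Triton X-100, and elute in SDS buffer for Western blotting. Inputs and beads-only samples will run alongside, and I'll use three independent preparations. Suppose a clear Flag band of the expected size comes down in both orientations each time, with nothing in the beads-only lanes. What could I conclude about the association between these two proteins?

Let's draw what sits on the bead: glutathione, then GST-HA, then the bait, with the Flag protein attached somewhere. The empty beads-only lanes tell us that the prey isn't simply sticking to the resin or settling out as a precipitate overnight. They contain no GST, though, so we should ask whether the prey could be holding on to the tag.

For that to explain both orientations, we would need DEF6 and Rac1, two unrelated proteins, each to bind GST-HA well enough to survive washing in 150 mM salt and 0.2% Triton. Alternatively, Flag itself would have to bind GST-HA, but these tags are routinely paired and have no recognized affinity for each other. A faint background band with one sticky prey would be unsurprising. Clear bands in both directions across three preparations are much more simply explained by DEF6 associating with Rac1. A lane with equimolar GST-HA would check this cheaply, and we would expect it to be blank or nearly so.

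Next we ask what else came through purification. Both proteins were made in human cells, so an endogenous partner could copurify and bridge them. It would have to survive purification in sufficient quantity to carry a clear band. That is less likely than in a crude lysate, but Western blots can detect a small bound fraction, so it limits how firmly we can claim direct contact. A stained gel and a comparison of recovered prey with input would show whether any contaminant is abundant enough.

We can therefore conclude that DEF6 and Rac1 associate reproducibly in vitro, whichever one is the bait, and direct binding is the likeliest explanation. Repeating the result with highly purified bacterial proteins would firm up directness. The experiment does not tell us the affinity, the preferred nucleotide state of Rac1, or whether the endogenous proteins associate in cells.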